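Hydrogen over palladium has a simple job in drug chemistry: turning a nitro group into an amine. Used on one opioid-related compound in hydrochloric acid, however, it can also deliver an amine carrying chlorine. The mechanism is unknown. What matters beyond that flask is that a step named for one transformation may perform another before anyone examines the product.

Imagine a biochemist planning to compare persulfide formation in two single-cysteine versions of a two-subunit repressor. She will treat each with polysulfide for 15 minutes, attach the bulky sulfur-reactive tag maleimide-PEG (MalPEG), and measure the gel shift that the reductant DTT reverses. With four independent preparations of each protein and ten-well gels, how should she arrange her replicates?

Every replicate in this plan passes through a reactive step before being seen. If that step remodels the sample, repetition only measures the remodeled form more precisely. Tagging is her hydrogenation, although the chemistry is unrelated and her side product is harder to spot. Chlorine announces itself by its mass, whereas her artifact looks just like success.

Polysulfide can join this repressor's subunits, probably through a chain of sulfur atoms, and the link can break during tagging. Even a completely crosslinked sample can then appear as single subunits with removable tags. Two variants could score alike when one was a free persulfide and the other a dimer.

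She should therefore budget three lanes per sample: untagged, treated with 1–5 mM MalPEG, and treated with MalPEG then excess DTT. That means four non-reducing SDS gels, each carrying one unboiled preparation of both variants. Reversible shifts will support sulfur incorporation. Before calling any of them free persulfide, she should calculate the dimer's share of the protein in the matching untagged lane, and compare that share across replicates.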